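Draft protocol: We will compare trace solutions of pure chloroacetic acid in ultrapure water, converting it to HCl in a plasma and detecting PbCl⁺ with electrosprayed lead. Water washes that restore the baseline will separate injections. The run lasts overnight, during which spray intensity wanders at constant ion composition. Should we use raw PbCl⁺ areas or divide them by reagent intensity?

The washes take care of carryover. Division raises a subtler issue, because a reference can sink independently, as when cold preflight skin temperatures hide torpor in bats. Phosphate lowers lead reagent ions about three times as much as PbCl⁺, probably because PbH₂PO₄⁺ still ionizes HCl, a selectivity that aqueous formation constants help predict.

That mismatch needs a matrix to convert the reagent ions, and pure water supplies none. Only their abundance changes, and PbCl⁺ follows it, so division is the better choice.

1. Sum the reagent ions, including hydrates, for each injection.
2. Divide the blank-subtracted PbCl⁺ area by that sum.
3. Read concentrations from standards treated identically.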